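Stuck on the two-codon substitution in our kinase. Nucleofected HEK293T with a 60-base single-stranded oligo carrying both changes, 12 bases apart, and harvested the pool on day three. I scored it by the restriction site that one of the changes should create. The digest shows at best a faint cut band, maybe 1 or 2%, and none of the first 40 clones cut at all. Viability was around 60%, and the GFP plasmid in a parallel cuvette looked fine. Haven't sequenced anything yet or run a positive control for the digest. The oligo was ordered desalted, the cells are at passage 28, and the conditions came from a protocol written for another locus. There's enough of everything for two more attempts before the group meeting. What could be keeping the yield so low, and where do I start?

You don't mention a nuclease, and if the oligo went in alone, that is my best bet. Without a cut, editing is usually well below 1%, so even your faint band may be background. Zero of 40 clones is also unsurprising at 1 or 2%. Passage number, desalting and delivery are unlikely to be the main limit.

Before spending an attempt, digest untreated-cell PCR product and a control fragment containing the site, and send the pool for amplicon sequencing. That shows whether the digest is underreporting, or whether one change is arriving without the other.

For attempt one, try two guides cutting between or right beside the codons. Per 200,000 cells, use about 40 pmol Cas9, 80 pmol guide and 100 pmol donor. Order a 100 to 120 base donor with two phosphorothioate linkages at each end, adding a silent PAM change if your edits don't prevent recutting. Use primers outside the donor sequence.

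If you already included Cas9, check indels. Few indels call for a better guide, while many indels with little replacement point to a distant cut, recutting or the short donor arms.

Use attempt two for the best guide, adding a DNA-PK inhibitor if needed. Clone once doubles reach about 5%, and expect mixed alleles because 293T is roughly triploid. Without a nearby cut site, try prime editing.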